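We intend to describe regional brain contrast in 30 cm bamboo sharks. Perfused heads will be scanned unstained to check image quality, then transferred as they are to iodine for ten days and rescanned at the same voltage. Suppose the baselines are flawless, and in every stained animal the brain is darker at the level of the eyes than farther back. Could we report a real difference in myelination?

The proposed dark zone coincides with a pair of structures whose opacity changes enormously between your two scans. Wherever two very dense objects share a slice, rays crossing both lose most of their low-energy photons. The remainder penetrates more easily than the reconstruction expects, and a false dark bridge typically appears between them.

The lenses become that dense once they have absorbed iodine. Your baselines precede this uptake and cannot vouch for the stained images. Agreement among animals would not help either, since all have their eyes in the same place. You could end up describing beam hardening as a myelin-poor region. Evidence for the artefact in fish heads comes from pilot observations, so there is no established figure that you could subtract.

Add a dissection between the baseline and the bath. Make a small incision at the boundary of each cornea, sever the ligament and muscle supporting the lens, and remove both lenses without straining the eyes. Keep the eye cups in position and the braincase sealed. Use 300 mL of 1% iodine and 2% potassium iodide, stirred and replaced every second day, and check your ten days against serial scans. A dark zone that persists in fully penetrated heads without lenses would then be worth testing for myelin by histology.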